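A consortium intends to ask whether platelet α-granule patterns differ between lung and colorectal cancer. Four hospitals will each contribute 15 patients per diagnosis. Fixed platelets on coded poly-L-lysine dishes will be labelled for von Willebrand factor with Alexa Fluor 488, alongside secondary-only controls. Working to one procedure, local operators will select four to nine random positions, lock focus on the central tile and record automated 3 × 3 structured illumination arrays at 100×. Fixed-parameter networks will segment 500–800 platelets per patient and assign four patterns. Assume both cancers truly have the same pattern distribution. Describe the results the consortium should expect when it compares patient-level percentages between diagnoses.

I'll start with what the materials do to the platelets. Poly-L-lysine can make live platelets spread and move their granules, but these are already fixed, so it should simply hold them. Fixation can shrink cells slightly and add autofluorescence, while permeabilisation and washing affect how completely granules are labelled. The secondary-only controls cover background, and none of these steps has an evident reason to treat the two diagnoses differently. Alexa Fluor 488 will bleach somewhat where tiles overlap, but the automated arrays impose the same exposure on both groups.

Next I wonder about the operators. One might favour sparse fields or focus slightly higher, and a tilted dish could leave the outer tiles off the locked plane. In a cell only a micrometre or so thick, a few hundred nanometres could change some pattern calls, and fixed-parameter networks would pass that shift along. I can imagine hospitals differing by several percentage points, as a rough guess. To create a difference between cancers, though, the shift would have to follow diagnosis. Each hospital supplies 15 patients of each kind, so its offset enters both means equally, and coding prevents operators from handling the groups differently. That leaves extra scatter with no preferred direction.

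How much scatter should I expect? Counting 500–800 platelets gives a sampling error of roughly two percentage points per patient for a common pattern, and real variation between patients will probably be larger. If the overall standard deviation were ten points, for illustration, 60 patients per diagnosis would give a standard error of about 1.8 points for the difference.

I would therefore expect overlapping patient-level distributions for all four patterns, with mean differences near zero, typically within a few points, and significant results only at about the chance rate. Hospitals may differ visibly, with both diagnoses shifting together. Comparing patients with hospital included as a blocking factor should correctly show no evidence of a difference between the cancers.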